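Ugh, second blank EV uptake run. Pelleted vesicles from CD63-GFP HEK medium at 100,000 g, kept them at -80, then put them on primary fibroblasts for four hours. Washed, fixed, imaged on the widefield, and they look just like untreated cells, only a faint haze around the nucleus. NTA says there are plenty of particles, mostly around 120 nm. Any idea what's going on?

Most likely the GFP signal is below what your widefield can detect. The haze is ordinary autofluorescence, each vesicle carries little GFP, and NTA also counts unlabeled particles. Before another run, image a drop of the prep on a coverslip beside one from untransfected cells.

If you see plenty of bright dots, you're probably losing a weak signal to background and lysosomal degradation. Try around 10,000 and 100,000 particles per cell for four hours, with and without 100 nM bafilomycin A1. Then fix, permeabilize with saponin, stain with anti-GFP and a far-red secondary, and use a confocal if possible. Include stained untreated cells and a 4°C control for surface binding.

If dots are scarce, few particles carry GFP. Check that the donors are still bright, blot the pellet for intact fusion protein, and collect in serum-free medium, since serum particles inflate NTA counts.

If you mainly see clumps, suspect pelleting or freezing. Use fresh vesicles, ideally purified by size exclusion, and keep them in low-binding tubes.

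Should antibody staining still show nothing, switch to NanoLuc-tagged CD63 for a much more sensitive plate assay. And if you kept the fixed coverslips, stain those first, as your answer may already be on them.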